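Whatever we apply to a living system in order to study it may also act as a treatment.

Antibody added to reveal von Willebrand factor secretion holds that protein at its exit sites on endothelial cells. When actin is also disrupted, granules fuse with each other much more often, and the actin drug alone is blamed.

Bright pulses used to monitor photosynthesis can inhibit Arabidopsis in cold, strong light when delivered more often than hourly. The mechanism is uncertain, but the decline resembles cold injury, and measuring more plants would only repeat it.

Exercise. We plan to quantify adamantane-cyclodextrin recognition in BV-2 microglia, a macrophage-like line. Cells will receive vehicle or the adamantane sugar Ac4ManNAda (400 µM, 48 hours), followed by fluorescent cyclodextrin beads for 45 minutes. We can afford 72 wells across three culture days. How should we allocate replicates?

Solution. First ask what is being replicated. The tag, like the antibody and pulses, reaches functioning cells. If it stimulates them, extra wells merely sharpen an overestimate of recognition.

This is only a suspicion for BV-2. In RAW 264.7 macrophages, however, labelling alone raises CD11b and produces lipopolysaccharide-like CD86 and F-actin levels, without nitric oxide. Soluble adamantanes do so in part, and ManNAc does not.

Run eight conditions in triplicate each day. Offer plain beads after vehicle, label, amantadine (800 µM), ManNAc (2 mM), Ac4ManNAc (400 µM) or lipopolysaccharide. Also offer labelled cells cyclodextrin beads, with and without amantadine preblocking. Treating days as replicates, estimate activation from the plain-bead groups, and recognition from cyclodextrin-minus-plain capture in labelled cells.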